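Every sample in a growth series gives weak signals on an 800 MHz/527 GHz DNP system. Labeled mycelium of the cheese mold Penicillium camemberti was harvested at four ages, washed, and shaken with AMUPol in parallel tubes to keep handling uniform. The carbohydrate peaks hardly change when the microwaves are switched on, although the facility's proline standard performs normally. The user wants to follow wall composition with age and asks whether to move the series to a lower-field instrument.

The likely cause is that shaking has not brought the radical close to the compact, partly hydrophobic wall polymers. Mycelium prepared this way can give no enhancement even after prolonged mixing. AMUPol is less efficient at high field, but a lower field will not repair poor penetration. Remake one sample by grinding it in the radical solution.

1. Dissolve AMUPol freshly at 10 mM in d8-glycerol/D2O/H2O (60:30:10 by volume).
2. Combine 50 µL with about 5 mg of washed, damp mycelium in a small mortar.
3. Grind thoroughly for a full 10–15 minutes. This is the decisive step, and neither brief kneading nor extra shaking replaces it. Freshly harvested cells might reduce the radical, so wash them well and grind cold before considering a shorter time.
4. Transfer about 3 mg, still well hydrated, to a 3.2 mm sapphire rotor and bring it to about 100 K.
5. Collect otherwise identical carbon cross-polarization spectra with and without microwaves. Calculate ε = I(on)/I(off) from the anomeric signals at 99–105 ppm, since enhanced glycerol does not establish that the wall is polarized.
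6. Determine the polarization buildup time from the same signals.

At 600 MHz, good distribution corresponds to roughly 30-fold enhancement and a buildup of 3–5 seconds. Expect a smaller gain at 800 MHz. Even a tenfold gain shortens noise-limited averaging a hundredfold.

If the wall enhancement stays poor, particularly with slow buildup or well-enhanced solvent, grind again. If the solvent is unenhanced too, examine the radical stock and microwave delivery.

Once the trial sample works, grind every age the same way and check each rotor before scheduling the series. Support for this remedy comes from just one fungus, so treat the duration as a starting point. If the conclusions depend on native wall structure, compare conventional spectra of ground and unground portions.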